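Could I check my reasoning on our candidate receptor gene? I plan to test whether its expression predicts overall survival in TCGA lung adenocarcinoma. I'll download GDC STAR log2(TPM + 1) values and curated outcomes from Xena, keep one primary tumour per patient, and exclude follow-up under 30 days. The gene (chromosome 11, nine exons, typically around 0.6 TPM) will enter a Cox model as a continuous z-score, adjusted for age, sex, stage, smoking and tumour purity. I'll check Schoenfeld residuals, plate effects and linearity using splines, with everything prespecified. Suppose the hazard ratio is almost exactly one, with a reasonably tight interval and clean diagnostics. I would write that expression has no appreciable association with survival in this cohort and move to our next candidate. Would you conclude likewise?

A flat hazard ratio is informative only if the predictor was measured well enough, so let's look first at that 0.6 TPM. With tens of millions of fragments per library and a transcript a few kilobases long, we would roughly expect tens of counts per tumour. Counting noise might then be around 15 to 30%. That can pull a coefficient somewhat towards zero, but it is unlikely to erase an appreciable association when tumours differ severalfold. Sampling is only one source of error, though. Would patients keep their order if the reads were assigned under different rules? For a gene with thousands of counts, a few dozen disputed reads hardly matter, so pipelines probably agree well. At around 1 TPM or less, those reads could rival the whole signal, and our gene is in that range. Changing the logarithm or pseudocount would not help, because it leaves the ranks untouched.

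Reasoning only makes this a possibility. Its size has been measured experimentally: standard quantifications of a weak gene can put about a third of patients on opposite sides of the median, and one can give a null where the other suggests an association. The shift can go either way, and sometimes the conclusion survives poor agreement. The evidence is thin and sets no firm expression threshold, so we have to check this gene.

We should not conclude yet. With STAR designated as primary, let's add the separately processed legacy RSEM values from Xena, keep the shared patients and measure rank correlation. We then standardise each source, fit identical Cox models and report both per-SD estimates with that correlation. Two similar nulls would justify moving on, whereas differing conclusions should be reported as processing-sensitive.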